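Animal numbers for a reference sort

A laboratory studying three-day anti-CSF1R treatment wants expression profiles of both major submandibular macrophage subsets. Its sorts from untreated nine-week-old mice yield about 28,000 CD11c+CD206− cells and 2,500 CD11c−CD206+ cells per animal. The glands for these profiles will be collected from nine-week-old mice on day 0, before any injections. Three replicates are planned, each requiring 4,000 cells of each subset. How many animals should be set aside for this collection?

The usual approach is to divide the cells required by the yield from previous sorts, and its flaw is that those yields may no longer apply once animals have received a depleting antibody. Brief CSF1R blockade markedly reduces CD11c+ macrophages in this gland, while CD206+ cells may be relatively spared or heavily lost. Laboratories differ on this point for untested reasons, so anyone sorting after treatment should check both subsets in a pilot.

Here, however, the glands are collected before any injection. No antibody has acted on the cells, and the existing records describe untreated animals of the right age. The ordinary calculation is therefore correct.

1. Take the recorded yields of 28,000 and 2,500 cells per mouse as they stand. Sorted yields already include losses from digestion and sorting, so keep the same preparation and gates.

2. Add a margin for routine variation. A safety factor of 1.5 raises the target from 4,000 to 6,000 cells per subset.

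3. Divide the target by each yield and round up. For CD11c+ cells, 6,000 ÷ 28,000 rounds up to one mouse. For CD206+ cells, 6,000 ÷ 2,500 is 2.4, which rounds up to three.

4. Use the larger answer, since both subsets come from the same glands. A pool of three mice should supply about 84,000 CD11c+ cells and 7,500 CD206+ cells.

5. Multiply by the number of replicates. Three independent pools of three require nine mice, with each animal contributing to only one pool.

The laboratory should set aside nine animals and proceed. This collection needs neither a depletion allowance nor a dosing pilot, and adding them would use extra mice without improving the reference profiles.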